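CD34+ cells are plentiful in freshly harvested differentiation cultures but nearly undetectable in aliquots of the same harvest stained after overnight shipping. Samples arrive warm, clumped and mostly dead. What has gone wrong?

The cells are almost certainly dying in transit, most likely from warmth combined with crowding and exhausted medium. Dead cells release DNA, which forms clumps that trap the survivors, so the CD34+ population is lost before it reaches the cytometer. Your fresh results suggest that the differentiation is fine.

Ship at 2 to 8°C in an insulated box with conditioned cold packs, keeping the tubes from touching anything frozen. Wash out any dissociation enzyme and use about one million cells per mL in a cold storage solution such as HypoThermosol, or HEPES-buffered medium with serum. Include a temperature logger. On arrival, treat with about 100 µg/mL DNase I in buffer containing magnesium and no EDTA, then filter and stain with a viability dye.

Before shipping again, split one harvest and stain it fresh, after a night in the fridge, and after a night in the packed box. If only the boxed sample fails, improve the packaging. If both stored samples fail, try gentler dissociation or send intact cultures. If both survive, run the same stain at both sites on the next shipment to check the receiving end.

If you only need flow data, it is simpler to stain before shipping, fix in 1 to 2% formaldehyde, wash and send cold. For live cells, the dependable fallback is freezing in 10% DMSO and shipping on dry ice.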